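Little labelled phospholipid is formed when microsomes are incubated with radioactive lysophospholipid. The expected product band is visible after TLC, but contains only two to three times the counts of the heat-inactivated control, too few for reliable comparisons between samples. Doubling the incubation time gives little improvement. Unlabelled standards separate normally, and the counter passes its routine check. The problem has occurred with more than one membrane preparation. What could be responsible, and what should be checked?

The likeliest explanation is that the reaction stops early because a substrate runs short, since extra time adds little. For an acyltransferase assay, that usually means the acyl donor. Microsomes contain little acyl-CoA, stocks deteriorate, and thioesterases destroy what is added. Try fresh acyl-CoA at 20 to 50 µM, or regenerate it with ATP, CoA, magnesium and fatty acid. If you are deliberately measuring transacylation without acyl-CoA, much lower rates are normal, and more membrane protein is the first thing to try.

The distribution of counts across a whole lane is the quickest guide. If the lysophospholipid has gone and the label is in fatty acid (or the aqueous phase, for a headgroup label), hydrolysis is competing, so use shorter incubations. If most remains intact, suspect the donor, the conditions or the enzyme. Poor total recovery points to extraction losses or quenching, so acidify, extract twice and count a known amount of label with silica.

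Next, consider the ratio of lysophospholipid to membrane, because it is a detergent and inhibits in excess. Compare about 10, 30 and 100 µM with 20 and 100 µg protein in 100 µl, then run the best combination for 2, 5, 10 and 20 minutes. In oilseed microsomes without acyl-CoA, excess lysoPC can favour fatty acid over PC, so include a dose matching the membranes' measured lysoPC content. Count diacylglycerol too, since new PC may end up there.

The preparations could also share a handling problem or come from tissue with little activity. Test a known active preparation alongside, or assay another microsomal enzyme. If yours are weak, use fresh tissue at its most active stage, work cold with protease inhibitors, and freeze single-use aliquots at −80 °C.

Finally, the blank may be too high. Compare the heated control with zero-time and membrane-free tubes. Similar counts well above counter background in all three suggest impure or streaking substrate, which needs repurifying, whereas counts only in the heated tube call for a full 10 minutes of boiling. If the blanks are low and percentage conversion is reasonable, you simply need more label. Use less unlabelled carrier, aiming for about 100,000 dpm per tube.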